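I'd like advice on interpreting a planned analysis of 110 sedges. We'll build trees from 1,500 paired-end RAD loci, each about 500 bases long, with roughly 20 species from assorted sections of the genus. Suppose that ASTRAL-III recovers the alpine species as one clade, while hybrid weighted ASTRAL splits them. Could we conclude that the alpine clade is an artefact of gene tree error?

That argument lets one method judge another on inputs that are largely unobserved. It works only if the judge remains the more accurate under those conditions, and superiority on fuller data doesn't guarantee that.

Your judge is hybrid weighted ASTRAL, and your loci lack about 82% of the species. It does beat ASTRAL-III when 20–60% are randomly absent, but at 80% the order can flip. You could be rejecting a real alpine clade. The cause of the flip is unknown, and since the programs also use different search algorithms, their disagreement cannot be credited to the handling of gene tree error alone. Whether it happens with numerous RAD loci needs checking, as support for it comes from a narrow set of simulations.

You could conclude only that the clade is sensitive to method. To go further, plot locus presence by section, because RAD dropout often follows ancestry. Clade-restricted loci favour support-weighted ASTRID, though it is untested in that pattern beyond 46% missing. If the absences are scattered, run Asteroid and unweighted ASTER alongside ASTRAL-III. Then simulate loci on trees with and without the alpine clade, apply your observed absences, and re-estimate the locus trees and supports. Give most credence to the methods that correctly tell those two histories apart.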